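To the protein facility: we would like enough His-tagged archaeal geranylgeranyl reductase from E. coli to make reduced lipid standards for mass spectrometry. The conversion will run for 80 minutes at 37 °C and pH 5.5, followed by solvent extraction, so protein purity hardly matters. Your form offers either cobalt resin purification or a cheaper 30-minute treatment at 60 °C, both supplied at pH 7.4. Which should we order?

Your enzyme will leave us in one buffer and do its work in a much more acidic one, and that bears on the choice. Selecting whatever stays dissolved when hot says little about what stays dissolved when the pH falls. Heating may leave a protein subtly damaged, or leave behind host molecules that aggregate with it later. Neither explanation is proven.

With the cheaper option, we could send you a clear solution with a strong gel band, and you could lose most of it on mixing the reaction. You would get little standard, and might decide that the enzyme cannot reduce your lipid.

This reductase is reported to precipitate heavily at pH 5.5 after heat enrichment, but not after affinity purification. The evidence is only qualitative, yet it is enough for us to recommend the resin even when purity is unimportant. We will leave the lysate unheated and elute in a small volume at pH 7.4, because acidic elution lowers recovery. Allow a millilitre of optimized autoinduction culture for each 0.15 mg you need. Keep the stock neutral until you assemble the reaction in 100 mM succinate, and confirm that the mixture reaches pH 5.5, since our eluate also buffers.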